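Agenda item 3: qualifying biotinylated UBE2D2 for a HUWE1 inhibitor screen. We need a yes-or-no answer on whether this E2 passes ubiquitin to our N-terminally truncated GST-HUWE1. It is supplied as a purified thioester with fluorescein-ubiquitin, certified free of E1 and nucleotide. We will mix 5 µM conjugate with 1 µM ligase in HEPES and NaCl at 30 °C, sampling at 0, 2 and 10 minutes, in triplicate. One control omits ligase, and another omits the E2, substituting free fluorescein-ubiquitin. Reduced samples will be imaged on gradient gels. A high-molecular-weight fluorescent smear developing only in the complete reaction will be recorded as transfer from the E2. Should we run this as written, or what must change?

The fluorescent ubiquitin starts on the active-site cysteine of UBE2D2. After mixing, it can remain there, hydrolyze, attach to a lysine on the E2, or move to the catalytic cysteine of HUWE1. HEPES and NaCl supply no appreciable competing nucleophile, and spontaneous hydrolysis is unlikely to exhaust the conjugate before a working ligase reacts. Modification of the E2 itself would give mainly small products, with any ligase-independent aggregation exposed by the control lacking HUWE1.

A false positive would require another route onto the ligase. Released ubiquitin cannot be reactivated without E1 and ATP, and the conjugate is certified free of E1 and nucleotide. The supplied thioester is therefore the only activated donor. Noncovalent sticking should not survive denaturation and is covered by the free fluorescein-ubiquitin control. Any obstruction by the biotin is part of what the experiment is meant to detect.

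Once on HUWE1, ubiquitin is still a thioester, so reduction will erase that intermediate. This would matter if the ligase accepted ubiquitin but had nowhere to put it. However, an N-terminal truncation preserves the C-terminal HECT domain and the tail needed for ligation, while the GST fusion offers ample acceptor lysines. Active HUWE1 should readily modify itself, forming isopeptide bonds that survive reduction. Those stable products also demonstrate the turnover an inhibitor screen needs.

Without recharging, the supply is five ubiquitins per ligase molecule. That limits the extent of the smear but is ample for fluorescence detection, and attachment at several sites can build it even if the dye slows chain extension. The gradient gel accommodates these products, and the three time points establish whether they accumulate.

Run the experiment as written. A high-molecular-weight smear that develops only in the complete reaction can be recorded, with high confidence, as ubiquitin transfer from biotinylated UBE2D2.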